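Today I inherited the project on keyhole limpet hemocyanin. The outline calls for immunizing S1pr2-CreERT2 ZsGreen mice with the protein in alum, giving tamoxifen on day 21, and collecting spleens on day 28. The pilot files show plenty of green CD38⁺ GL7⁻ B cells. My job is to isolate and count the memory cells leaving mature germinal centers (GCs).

Day 21 sounds safely late, but activated cells keep turning directly into memory, and this Cre keeps labeling them. Counting everything green could roughly double my answer.

Could staining rescue it? Keeping only switched cells would cost me around half of the real GC output. A hemocyanin probe could preferentially catch the cells I want excluded. What I need to know is how much each cell has divided, so I will request mice that also carry Vav-tTA and Col1a1-tetO-H2B-mCherry.

The chase has to move with the tamoxifen. That puts 2 mg intraperitoneal doxycycline on day 18, followed by six days of drinking water containing 1 g/L doxycycline and 5% sucrose. At harvest, I will count green memory cells that have lost mCherry, drawing the line between that spleen's follicular and GC cells.

Experience elsewhere is mixed, so I will check that GC cells are nearly all dim and bright memory is essentially unswitched. Even then, I will write "predominantly GC-derived," because extrafollicular division also dilutes mCherry.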